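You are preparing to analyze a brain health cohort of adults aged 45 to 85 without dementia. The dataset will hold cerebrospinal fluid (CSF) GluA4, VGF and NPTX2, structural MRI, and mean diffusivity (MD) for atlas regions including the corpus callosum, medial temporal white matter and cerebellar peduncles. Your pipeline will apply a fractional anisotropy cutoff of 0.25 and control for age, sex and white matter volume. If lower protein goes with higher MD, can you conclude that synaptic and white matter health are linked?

Fit every model twice, with and without head-size-adjusted ventricular volume, before drawing that conclusion. These associations weaken when ventricular volume is included, and most lose significance. The exceptions are GluA4's associations with medial temporal and cerebellar peduncle MD. Your cutoff and covariates leave the dependence hidden. The pattern comes from cross-sectional tensor data in mostly White, highly educated adults, so let your own paired fits show how far it applies.

Follow these steps.

1. Extract total ventricular and intracranial volumes from the structural images.
2. Predict ventricular volume from intracranial volume by linear regression, and standardize what is left over.
3. Fix one set of participants with complete data for both fits.
4. For each protein and region, run your planned regression, then rerun it with the standardized residual as an extra covariate.
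5. Record the two protein coefficients and their confidence intervals. Calculate attenuation, 1 − (new coefficient / original coefficient), only where the original association is clear, because a denominator near zero makes the ratio unstable.

Match your wording to the outcome. When the new interval excludes zero, state that an association remains after accounting for ventricular size. When the coefficient falls toward zero and its interval includes zero, state that it is not separable from ventricular enlargement. When the coefficient scarcely shifts but its interval includes zero, state that the estimate is imprecise.

Is this sure to recover the true biological relationship? No. If big ventricles dilute proteins and contaminate voxels with CSF, adjustment removes bias. If neurodegeneration produces the low proteins, damaged white matter and big ventricles together, adjustment removes real signal. Which applies remains open, and the two fits cannot decide it. Even a surviving association could involve CSF outside the ventricles.

What the procedure does show is how much your estimate depends on ventricular size. Report both models side by side, and limit your claim to what they jointly support.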